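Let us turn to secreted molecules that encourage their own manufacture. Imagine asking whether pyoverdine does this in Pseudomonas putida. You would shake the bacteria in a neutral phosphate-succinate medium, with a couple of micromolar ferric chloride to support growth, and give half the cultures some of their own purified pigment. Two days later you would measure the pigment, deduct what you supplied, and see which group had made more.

The word that would stop a siderophore specialist is "ferric." In strain GB-1 in this medium, two micromolar ferric chloride turns pyoverdine synthesis on, while the same amount of fresh ferrous sulfate leaves it essentially off. Cultures fed ten micromolar of their own pigment land between the two. Compare them with the ferric control, and a real stimulation looks like repression. With other strains, assume the salt could matter too. So run both salts side by side, and measure induction against fresh two micromolar ferrous sulfate.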